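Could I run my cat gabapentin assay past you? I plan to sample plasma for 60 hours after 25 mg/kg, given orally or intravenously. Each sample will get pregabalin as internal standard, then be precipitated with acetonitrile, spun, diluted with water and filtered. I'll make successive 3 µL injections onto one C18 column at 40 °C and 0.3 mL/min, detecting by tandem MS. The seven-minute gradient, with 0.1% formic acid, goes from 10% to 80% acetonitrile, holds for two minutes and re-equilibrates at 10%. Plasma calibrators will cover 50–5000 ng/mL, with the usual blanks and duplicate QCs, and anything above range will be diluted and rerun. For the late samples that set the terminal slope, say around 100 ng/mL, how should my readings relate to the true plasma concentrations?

Carryover deserves the first look because the concentration span is wide. Early samples could contain roughly 20,000–100,000 ng/mL and will initially be injected without extra dilution. Inflating a 100 ng/mL reading by 15% would take 0.3% carryover from the top calibrator, but only 0.03% from a 50,000 ng/mL sample. However, gabapentin is small, very water-soluble and weakly retained on C18, so the needle wash and gradient should clear it well. In time order, a late sample also follows another low sample. Only a low sample directly after an over-range one is plausibly vulnerable.

Acetonitrile removes protein but leaves phospholipids, which an 80% hold may not fully elute. These could emerge in later runs and suppress ionization. To bias the result, though, they must affect gabapentin differently from pregabalin. The two are similar amino acids that elute early and close together, and 3 µL of diluted extract is a small load. Plasma calibrators and the internal standard should absorb most of the effect, with QCs revealing any drift.

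Losses during preparation should also be small. Gabapentin binds little to protein, stays soluble in aqueous acetonitrile and has little affinity for ordinary filters or tubes. Dilution with water improves its peak shape, and a few minutes in dilute formic acid at 40 °C is too mild for appreciable lactam formation.

Readings around 100 ng/mL should therefore match true plasma concentrations within ordinary assay error, roughly 10–15%, without a bias that distorts the terminal slope. Each profile can be run in time order, with one of the planned blanks after the highest sample. Given a feline half-life of roughly three to four hours, the final samples will probably fall below 50 ng/mL, so the slope should be fitted to the last quantifiable points.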